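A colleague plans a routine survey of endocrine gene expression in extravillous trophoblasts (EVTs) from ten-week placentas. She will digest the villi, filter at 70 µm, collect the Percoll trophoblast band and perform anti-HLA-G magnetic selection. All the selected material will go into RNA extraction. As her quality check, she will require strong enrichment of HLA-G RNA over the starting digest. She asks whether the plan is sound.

Her expression values will be produced by pooling RNA from every object the magnet holds back. In first-trimester villous digests, those objects can include syncytiotrophoblast fragments that survive both filtration and Percoll. HLA-G enrichment would show that she had recovered EVTs, yet the same sample could owe much of its CGB to syncytium. The plan therefore needs a direct look at the eluate.

She should reserve a portion for Hoechst staining and survey around 600 objects, telling aggregates apart from true fragments, which span about 25–80 µm and contain 5–15 nuclei. The extent of carryover isn't established and might depend on her enzymes or antibody, so her own count is essential.

Should fragments turn up, she can pick the smaller mononucleated cells with a pipette under a microscope, confirm HLA-G and MMP2, and test their CGB against whole eluate by qPCR. A clear excess in the eluate calls for size separation, and picking is workable if she needs few cells.

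Should none turn up, she should proceed, read very abundant syncytial transcripts cautiously, and spot-check future batches.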